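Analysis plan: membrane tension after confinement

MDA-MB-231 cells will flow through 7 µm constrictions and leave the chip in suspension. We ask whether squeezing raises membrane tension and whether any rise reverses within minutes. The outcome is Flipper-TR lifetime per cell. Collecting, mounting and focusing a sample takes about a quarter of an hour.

Because cells could relax during mounting, we will stain them alive before squeezing and preserve lifetime differences by timed fixation. Unsqueezed, freshly exited and ten-minute recovery aliquots will each receive 4% paraformaldehyde for 15 minutes at room temperature. Time from constriction to fixative matters most and will be held to about a minute or less. We will report only relative changes between fixed groups. As supporting evidence is limited, a null result will count only if identically fixed cells swollen in half-strength PBS read higher than those in full-strength PBS.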